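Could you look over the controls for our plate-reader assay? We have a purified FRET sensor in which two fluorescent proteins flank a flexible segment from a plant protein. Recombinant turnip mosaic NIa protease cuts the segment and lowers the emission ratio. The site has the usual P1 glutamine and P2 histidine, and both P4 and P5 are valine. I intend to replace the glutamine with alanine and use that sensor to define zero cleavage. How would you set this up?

Build the control with alanine at both P2 and P1, and verify it before using it as your zero. Your single mutant may still be cut, which would make you underestimate cleavage in the other wells.

The likely route is a cut one residue upstream. There, your P5 valine supplies the preferred P4 and the added alanine supplies a small P1′, while histidine can be tolerated at P1. The second substitution removes that histidine.

1. Write out each mutant from P8 to P3′ and move the cut one or two positions each way. Flag valine at P4 paired with alanine, serine, glycine or threonine at P1′, whatever occupies P1. The double mutant retains that pairing, so it still needs testing.
2. Incubate wild-type, single and double sensors with active and inactive protease.
3. Run the reactions on a gel and detect both ends. Accept a control only if it yields no protease-dependent fragments.

The evidence comes from one protein in leaves, and the shifted cut was never mapped. Locating yours would take terminal sequencing or mass spectrometry.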